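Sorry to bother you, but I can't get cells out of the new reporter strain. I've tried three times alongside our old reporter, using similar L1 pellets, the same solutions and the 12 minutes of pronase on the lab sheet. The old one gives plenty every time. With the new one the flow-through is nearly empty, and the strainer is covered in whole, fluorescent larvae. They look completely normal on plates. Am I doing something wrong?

Probably not, as your old reporter shows that the solutions and your technique work. Whole larvae on the strainer mean the new strain isn't opening, most likely because it needs longer in pronase. Even strains with no known cuticle defect can differ widely, some starting to open by 7 minutes and others needing 15 to 30. The reason is unknown, so judge each tube by eye.

1. Run a pronase time course on the new strain, looking at a drop every few minutes up to about 30 and pipetting consistently throughout. Fragments and dust-like single cells show it's starting to open. Stop with cold medium containing serum when most larvae have broken open.
2. Confirm that both strains are the same age and have been starved equally long, since older larvae need longer treatment. Check the genotype for a cuticle marker such as rol-6 or dpy, too, as Rollers don't roll at L1.
3. If they're still whole, extend the SDS-DTT pretreatment in one-minute steps, for example from two minutes to three or four. Pronase does little until the cuticle is weakened, but too much SDS kills cells, so check viability.

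Look before you filter, because you can still digest further at that point. If neither change works, try a few gentle Dounce strokes or passes through a 27-gauge needle during digestion. An occasional strain resists even 30 minutes, so in the longer term you may need to outcross it or use an independently made line. If you'll be comparing expression between the reporters, digest both to the same visible endpoint. Record the times and check whether your results track them, since digestion itself alters transcripts.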